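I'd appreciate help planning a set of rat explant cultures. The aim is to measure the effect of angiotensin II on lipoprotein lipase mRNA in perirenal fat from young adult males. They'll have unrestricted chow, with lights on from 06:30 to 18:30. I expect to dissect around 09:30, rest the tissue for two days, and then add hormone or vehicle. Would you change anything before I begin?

I would move the dissection to 12:30 and keep the chow available. The hormone suppresses this transcript in fat from fed rats collected 6 or 12 hours after lights-on. It does not do so detectably at lights-on, at mid-dark or after a 12-hour fast. Your three-hour slot isn't established either way, and it is unclear whether collection time still matters after two days in culture. A flat result would therefore leave you unable to tell an inactive hormone from unresponsive tissue.

Hold the rest period constant, divide each rat's fat between vehicle and treatment, and include 1 µM angiotensin II for 12–24 hours as your reference.

If 09:30 is much easier, validate it first. Collect from several fed rats at each time, give all explants the same two-day rest, and treat with vehicle or 1 µM hormone for 12 hours. Compare the size of suppression directly. Should neither group respond, look at food access, depot, peptide and explant health. Keep 09:30 if both show a clear, similar drop, and otherwise use 12:30.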